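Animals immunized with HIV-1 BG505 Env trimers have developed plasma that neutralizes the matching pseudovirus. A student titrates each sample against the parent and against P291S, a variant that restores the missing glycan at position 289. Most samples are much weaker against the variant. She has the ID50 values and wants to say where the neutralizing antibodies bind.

Two neighboring antibody classes are blocked by P291S: those against the 241/289 glycan hole and those against C3/V4.

**What can she report now?**

She can report only "P291S-sensitive, epitope unresolved," even for complete escape. Evidence for C3/V4 blocking is limited, so nobody should assume how often it occurs.

**What should she measure next?**

She should test the parent beside separate S241N, P291S and T465N knock-ins, individual deletions of glycans 339, 363 and 392, and changes at 357–360 and 396. Known hole antibodies and a broadly neutralizing antibody serve as controls. She then calculates 100 × mutant ID50 / parent ID50 and flags values below 50%.

**How does she interpret the pattern?**

S241N loss with C3/V4 mutants tolerated supports the hole, although fusion-peptide antibodies need excluding by footprint. Loss at 357–360 or 396 alone means "C3-region." Added dependence on glycans 339/392, with S241N tolerated, supports guinea pig-type C3/V4. Added T465N loss, with both other knock-ins largely tolerated, supports C3/465, although T465N's ability to separate these sites is unproven.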